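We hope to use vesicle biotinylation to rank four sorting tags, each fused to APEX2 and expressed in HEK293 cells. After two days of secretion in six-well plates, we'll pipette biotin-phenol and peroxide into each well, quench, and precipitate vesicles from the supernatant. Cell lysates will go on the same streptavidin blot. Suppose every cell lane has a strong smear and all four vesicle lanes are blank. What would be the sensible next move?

Most people would first blame stale peroxide, but strong cell smears from the same wells would rule that out.

More telling is that every candidate would be tested while thinly suspended in a complex liquid. In that state an assay can lose its signal regardless of the candidate's merits. The cause is probably dilution, although the liquid or nearby cells might also intercept the reactants. A limitation shared by all samples then makes good and bad candidates look alike.

For you, even a tag that delivers plenty of APEX2 into vesicles could score zero. You might redesign all four when some already work.

Adding the reagents to conditioned medium can label cells while leaving packaged APEX2 with no detectable product, and precipitation afterwards comes too late. Keep the constructs and repeat with the vesicles pelleted first. For each tag, collect the same volume of untreated medium and clear it at 300 × g for 10 minutes and 2,000 × g for 20. Concentrate roughly tenfold, then precipitate with polymer. Blot a portion for the fusion and CD81, and use more medium if the fusion is scarce. Label each intact pellet with 500 µM biotin-phenol for 30 minutes and 1 mM H2O2 for one minute, taking care not to lose it as you change solutions. Quench, lyse, and compare about 25 µg per lane, reading each tag against its own pellet without peroxide.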